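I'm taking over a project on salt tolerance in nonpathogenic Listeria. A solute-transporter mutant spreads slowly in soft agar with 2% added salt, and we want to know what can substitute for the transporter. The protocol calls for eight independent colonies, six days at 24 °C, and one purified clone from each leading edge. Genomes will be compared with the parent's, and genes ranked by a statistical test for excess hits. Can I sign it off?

The protocol uses distance travelled as a stand-in for the trait we care about. Select on a stand-in, and everything that raises it is favoured, including changes that would serve an intact organism equally well. The statistics won't separate these, because they test only against chance, and neither kind of change recurs by chance.

A clone could reach my edge by coping with salt, by moving through agar more effectively, or by doing both. Several transport systems might each provide an occasional rescue while one motility gene tops the ranking. I'd then report a salt-tolerance gene that has nothing to do with salt. Ordinary soft agar can select mutations in wild-type Listeria within days, probably for faster spreading. I don't know which genes our salted version would favour, so I need to find out.

I won't sign yet, because even eight hits out of eight could be adaptation to the assay. I'll add independent wild-type colonies on the same salted agar for the same six days, and sequence their purified edge clones and their ancestor. Two controls would miss a gene mutated in half of such lineages a quarter of the time, so I'll use four, making that one in sixteen. Genes newly hit in both strains get flagged as probable general adaptations. I'll pool the mutant-only changes by pathway, giving priority to any that could restore solute accumulation.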